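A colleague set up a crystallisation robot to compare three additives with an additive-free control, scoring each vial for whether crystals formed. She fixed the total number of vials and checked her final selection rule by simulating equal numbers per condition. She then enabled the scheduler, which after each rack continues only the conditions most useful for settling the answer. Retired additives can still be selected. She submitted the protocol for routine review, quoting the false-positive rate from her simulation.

These counts arise from a scheduler that can retire a condition for looking convincingly good as well as bad. That probably preserves early flukes, so false positives can exceed her quoted rate despite the unchanged total and selection rule. Provided her original design has error to spare, she should simulate four identical conditions with the scheduler running. She should add racks before its first decision until the chance of selecting any additive meets her target. After checking power, she may tune a stopping threshold, then confirm both error rates with new simulations.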